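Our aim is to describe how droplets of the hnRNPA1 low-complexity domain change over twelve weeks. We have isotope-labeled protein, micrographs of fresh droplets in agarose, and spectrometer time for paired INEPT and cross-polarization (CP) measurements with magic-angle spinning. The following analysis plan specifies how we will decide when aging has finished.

We will declare an endpoint only when CP area, INEPT area, and INEPT linewidth have all stabilized, allowing roughly 10% intensity variation between visits. CP alone is insufficient. After it levels off, INEPT can go on growing and narrowing, most likely because protein that is still liquid reorients more rapidly.

Both spectra will be taken as soon as the rotor is filled, frequently for two days, and weekly thereafter. The CP model will allow solid within the first hours, then growth and a plateau. An independent INEPT model will allow a shallow minimum and a prolonged climb. Their initial slopes need not cancel.

Before attributing any gain to additional liquid, we will measure proton and carbon T2 and divide the area by exp(−tH/T2H − tC/T2C), with tH and tC denoting total transfer delays. Matched samples will be checked throughout for surviving droplets and for fragments or increasing intact protein in the supernatant.

Because experience varies between groups, our own integrals and linewidths will determine whether this construct shows the climb.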